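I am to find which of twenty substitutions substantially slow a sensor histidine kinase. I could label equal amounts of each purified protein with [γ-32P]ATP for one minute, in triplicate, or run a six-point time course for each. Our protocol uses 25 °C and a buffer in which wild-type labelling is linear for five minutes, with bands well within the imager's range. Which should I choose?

Judging something intact from a single reading makes me pause. If the signal has already topped out, weak and strong performers look alike. That is how a fully repressed cellular reporter conceals a badly impaired kinase.

But concealment requires a plateau, and I have none. I am measuring autophosphorylation itself, at a time when label still accumulates in proportion to rate, on a detector with room to spare. A mutant working at half speed should give about half the signal.

I will use the one-minute triplicates, with the usual wild-type and phosphoacceptor histidine controls, subtract background, and judge each residue by label per protein relative to wild type.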